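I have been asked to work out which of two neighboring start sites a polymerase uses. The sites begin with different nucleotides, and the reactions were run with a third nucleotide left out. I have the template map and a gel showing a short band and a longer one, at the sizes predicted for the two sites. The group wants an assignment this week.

Before I credit the upstream site, I need to know how that longer RNA begins. The stop may leak, and if the next stop is as far beyond it as the starts are apart, downstream RNA will land at precisely the upstream length. If the map shows that spacing, I will label with the downstream start's γ-32P nucleotide, omit phosphatase, and include an inactive-enzyme control. Label in the longer band would reveal read-through that I must subtract. Meanwhile, I can only place upstream usage between zero and its apparent share.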